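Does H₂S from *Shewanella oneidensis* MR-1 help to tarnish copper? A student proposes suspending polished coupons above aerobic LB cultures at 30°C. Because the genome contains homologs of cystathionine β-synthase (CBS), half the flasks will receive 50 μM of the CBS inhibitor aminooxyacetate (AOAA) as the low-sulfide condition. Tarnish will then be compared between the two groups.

The coupons' exposure depends on net release, which equals sulfide made minus sulfide consumed or otherwise lost. An inhibitor lowers that exposure only if it reduces the first term more than the rest.

Here the CBS homologs are annotated as cysteine synthases, which normally belong on the consuming side. Under these exact conditions AOAA raises H₂S, as does deleting *cysK*. Blocked consumption by CysK is the likely explanation, although increased production is possible. The intended low-sulfide flasks are therefore high-sulfide flasks, and continued tarnishing could wrongly seem to acquit H₂S.

It follows that exposure must be measured. Run parallel flasks with and without AOAA, read lead acetate strips before saturation, and normalize to cell density to compare release. Interpret the rise by including the wild type, a *cysK* deletion and the complemented strain, which show whether that gene limits release. Hang coupons over all of them. Drop the low-sulfide label from the AOAA group, and judge the hypothesis by whether tarnish follows the H₂S actually measured.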